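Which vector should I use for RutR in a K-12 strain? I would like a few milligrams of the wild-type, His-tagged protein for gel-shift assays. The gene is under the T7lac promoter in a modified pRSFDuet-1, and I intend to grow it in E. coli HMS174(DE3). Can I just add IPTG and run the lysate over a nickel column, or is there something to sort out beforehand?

Most people would transform the strain, grow it to mid-log phase, add IPTG and purify, and that is the right approach here.

Extra groundwork matters when someone wants to use a T7 plasmid in a host with no T7 RNA polymerase. It is tempting to assume silence and reclone, yet in E. coli U65, which lacks the polymerase, a modified pRSFDuet-1 makes RutR above native levels in response to IPTG. In that situation, an immunoblot across IPTG doses shows whether the existing plasmid will serve.

Your strain's name settles the matter. The DE3 prophage carries an IPTG-inducible T7 RNA polymerase gene, so the promoter will be read by the enzyme it was designed for. A K-12 background does not change that. You also want bulk protein, so there are no cellular levels to match between constructs.

Keep the plasmid. Grow the culture with its antibiotic to an OD600 of about 0.6, induce with your usual IPTG dose, harvest the cells and go on to the nickel column.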